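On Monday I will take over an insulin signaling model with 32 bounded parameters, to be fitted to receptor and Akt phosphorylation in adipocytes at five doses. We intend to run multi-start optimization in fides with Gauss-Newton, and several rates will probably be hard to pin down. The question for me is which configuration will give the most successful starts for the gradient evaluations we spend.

Poorly identifiable biochemical fits in fides with Gauss-Newton usually succeed more often per gradient evaluation when steps stay in the gradient–Newton plane than when the subproblem is solved exactly. Cheap linear algebra is therefore no reason for me to go exact.

I want the two-dimensional option. From the bound-scaled gradient ĝ and Hessian H, it orthonormalizes ĝ and −H⁺ĝ into Q, minimizes ĝᵀQq + ½qᵀQᵀHQq inside the trust radius, and scales Qq back to parameter space. I'll keep the bounds plausible and leave reflections uncapped.

My model could be an exception, and the outcome isn't consistent across labs, so I need a paired run. I'll draw 100 starts once and vary only the solver. Success will mean landing within two negative log-likelihood units of the best value either finds. If just a few manage it, I'll draw more. Then I'll tabulate successes alongside successes per gradient evaluation. A clear lead for the exact solver will make me switch, and otherwise I'm staying with the plane.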